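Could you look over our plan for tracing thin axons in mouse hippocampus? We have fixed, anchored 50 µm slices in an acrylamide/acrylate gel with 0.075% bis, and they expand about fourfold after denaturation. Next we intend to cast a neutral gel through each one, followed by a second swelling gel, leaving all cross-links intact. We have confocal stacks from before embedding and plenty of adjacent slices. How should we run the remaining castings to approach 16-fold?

Add a radical quench before each remaining casting. Some bis reacts at only one end, leaving vinyl groups that washing cannot remove. If you cast directly, new chains incorporate them and tie the networks together, which should make swelling smaller or less even.

1. Gently agitate the expanded gels in 0.2% ammonium persulfate (APS) and 0.2% TEMED in pure water, without monomer, for 2.5 hours at 37 °C.
2. Wash in water for 30 minutes at 37 °C and 30 minutes at room temperature, so leftover initiator cannot set the next solution early.
3. Immunolabel if needed, and re-expand in water.
4. Cast the neutral acrylamide gel, which limits shrinkage in the ionic monomer.
5. Repeat the quench and washes, because this gel brings fresh vinyl groups. Check that your fluorescence survives.
6. Infiltrate and polymerize the second swelling gel, then expand in water.

The size of the benefit is uncertain, and some protocols reach your target without quenching. Leave some adjacent slices unquenched, register both sets to your original stacks, and compare scale, distortion and axon continuity.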